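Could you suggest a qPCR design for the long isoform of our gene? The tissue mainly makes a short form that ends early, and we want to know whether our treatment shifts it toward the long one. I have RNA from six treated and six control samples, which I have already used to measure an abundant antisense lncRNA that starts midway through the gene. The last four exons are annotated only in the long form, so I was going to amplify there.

Put your forward primer upstream of the lncRNA's promoter, reading in the host gene's direction. That promoter may also drive a sense RNA whose unannotated first exon splices onto your last four exons. Primers there would give identical products from both RNAs, which could inflate the baseline and mask an induction. Even strand-specific reverse transcription would not separate them. Amplify across a splice junction that the short form lacks, either before the promoter or bridging it. Until stranded RNA-seq from your tissue shows otherwise, treat every exon beyond the promoter as shared.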